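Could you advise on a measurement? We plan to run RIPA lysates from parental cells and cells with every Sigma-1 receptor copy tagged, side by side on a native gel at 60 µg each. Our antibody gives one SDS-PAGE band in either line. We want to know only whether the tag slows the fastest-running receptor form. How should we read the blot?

Most people would fret that native ladders misreport the masses of membrane proteins, but adjacent lanes let you compare mobility without knowing mass.

I did pause over your carrying an antibody into a format where its selectivity is unproven, because a marker moved to new surroundings can pick out additional targets. CD4, used to count T cells in mice, also stains many B cells in rat spleen. On heavily loaded native blots like yours, a strong top band can appear even without the receptor, and counting it inflates the oligomer fraction.

To mislead you, though, that band has to enter the measurement. You may well see it, but you are asking about the position of the protomer, down in the lowest region, and signal at the top doesn't change that reading.

So use ordinary lane profiles. Measure from the well to the centre of the fastest band, divide by the distance to the dye front, and compare neighbouring lanes across independent lysates. A consistently smaller value in the tagged line answers your question.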